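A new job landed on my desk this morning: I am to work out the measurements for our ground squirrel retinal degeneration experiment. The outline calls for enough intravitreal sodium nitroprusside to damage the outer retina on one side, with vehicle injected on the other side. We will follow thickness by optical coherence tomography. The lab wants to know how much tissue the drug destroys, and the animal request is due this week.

I need to request vehicle-only squirrels too. Nitroprusside can harm the retina on the other side, and if both retinas thin together, comparing them could make a strong effect look like nothing.

I will scan every eye before injection and express its loss from day 14 onward as 1 − current thickness/original thickness. The effect is the drug-injected eyes' average loss minus the vehicle-only animals' average, with each squirrel counted once. How often the other side suffers is poorly established, so I will test those eyes against the control animals as well.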